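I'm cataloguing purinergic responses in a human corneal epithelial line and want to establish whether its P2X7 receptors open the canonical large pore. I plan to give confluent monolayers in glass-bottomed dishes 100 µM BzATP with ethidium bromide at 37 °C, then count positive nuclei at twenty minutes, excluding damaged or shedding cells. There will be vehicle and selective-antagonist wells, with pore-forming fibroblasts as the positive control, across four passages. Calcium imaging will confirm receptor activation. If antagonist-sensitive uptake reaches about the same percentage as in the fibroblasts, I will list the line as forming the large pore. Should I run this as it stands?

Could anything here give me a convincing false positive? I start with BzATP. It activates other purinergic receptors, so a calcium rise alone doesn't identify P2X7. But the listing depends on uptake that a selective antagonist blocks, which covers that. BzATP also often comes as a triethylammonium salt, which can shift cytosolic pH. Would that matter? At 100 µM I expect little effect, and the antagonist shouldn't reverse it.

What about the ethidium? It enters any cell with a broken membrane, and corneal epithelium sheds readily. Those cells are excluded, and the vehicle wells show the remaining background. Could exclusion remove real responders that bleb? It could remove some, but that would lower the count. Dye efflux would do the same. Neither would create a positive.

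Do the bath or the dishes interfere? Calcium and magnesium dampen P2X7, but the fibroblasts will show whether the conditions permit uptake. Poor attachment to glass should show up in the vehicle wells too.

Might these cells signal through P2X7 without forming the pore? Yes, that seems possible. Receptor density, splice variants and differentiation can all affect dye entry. Must that effect be all or nothing? The canonical pore passes cations up to roughly 900 daltons, and the ethidium cation is only about 314. A more restricted pathway could admit it while excluding larger dyes. Ethidium also accumulates on DNA, so even a trickle might stain as many nuclei as in the fibroblasts by twenty minutes.

Would the controls notice? No. That pathway could still depend on P2X7, accompany a calcium rise and be blocked by the antagonist. Ethidium alone would do for cells whose pore was already validated, but this line is uncharacterised, so the listing could be wrong.

I wouldn't run it as it stands. Add parallel dishes with a larger dye such as TO-PRO-3, for both cell types and all three treatments, and image throughout to compare onset. List the large pore only if both dyes show antagonist-sensitive entry. If the line admits only ethidium while the fibroblasts admit both, record ethidium permeability without a detectable large pore under these conditions.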